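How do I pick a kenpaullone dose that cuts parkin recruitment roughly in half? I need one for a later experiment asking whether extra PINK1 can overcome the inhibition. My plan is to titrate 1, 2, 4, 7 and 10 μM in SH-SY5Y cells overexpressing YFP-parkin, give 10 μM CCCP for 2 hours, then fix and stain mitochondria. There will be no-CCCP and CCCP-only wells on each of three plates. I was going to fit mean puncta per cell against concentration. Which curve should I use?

Change the y-axis before worrying about the curve. Under your conditions, average puncta per cell can miss partial inhibition that shows up in punctum intensity and total area. You could end up choosing too high a dose, or deciding that none works. Good separation between your controls won't protect you, as counts respond to CCCP perfectly well.

My bet is that the drug leaves each cell with the same one or two big blobs, only smaller and fainter, though I wouldn't rule out plain noise in the counts.

Here is how I'd get your dose.

1. Segment cells and parkin puncta, checking that the maximum object size doesn't throw away the largest blobs.

2. Work out two numbers per cell. Relative intensity is the mean YFP signal in puncta over the mean in that cell's cytoplasm outside them. Total area is all its punctum areas added together.

3. Include punctum-free cells as zeros for area. They have no ratio, so plot their frequency at each dose next to the intensity data.

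4. Average by well and normalize within each plate. For area, percent recruitment is 100 × (treated − no-CCCP) / (CCCP-only − no-CCCP). Your no-CCCP wells may have too few puncta for a stable intensity baseline, in which case compare the ratios directly with CCCP-only wells.

5. Check the mitochondrial stain along the series. If clustering changes with dose, I'd be suspicious that some of the shift has little to do with recruitment.

6. Plot against log concentration. Fit a logistic curve only if the points constrain it. Otherwise, interpolate between the doses on either side of 50%, and extend the series if none brackets it.

Keep exporting counts, area and intensity when you add PINK1, since that changes the system. Take forward the dose that brings the area response to about half, provided relative intensity falls there too.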